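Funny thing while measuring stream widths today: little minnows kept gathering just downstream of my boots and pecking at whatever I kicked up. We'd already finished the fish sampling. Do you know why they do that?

They were feeding on the small animals you dislodged. A stream bed is full of midge larvae, mayfly nymphs, worms and bits of organic matter, mostly tucked under stones or in sediment where a minnow can't reach them. Each step releases some into the current, so just downstream of your boots is the best place to be. It's the same principle as kick sampling, with the fish sitting where the net would go.

Many minnows normally feed by facing upstream and picking off drifting food, and they probably find your plume by both sight and smell. Once a few start pecking, others notice and join in. Your legs also make a patch of slack water where they can wait with little effort.

It's perfectly normal, and since you'd finished the fish sampling, it won't have affected your catch. If you'd like a closer look next time, shuffle one boot in the gravel and then stand still for a minute. Polarized sunglasses make them much easier to watch.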